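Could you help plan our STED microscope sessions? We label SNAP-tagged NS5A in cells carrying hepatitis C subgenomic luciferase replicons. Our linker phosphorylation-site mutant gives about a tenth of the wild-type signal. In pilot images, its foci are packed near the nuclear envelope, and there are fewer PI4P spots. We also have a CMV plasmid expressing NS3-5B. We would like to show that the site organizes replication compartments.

Your most important samples will be unrelated mutants that replicate as poorly as yours. Sharper images cannot distinguish a specific defect from a consequence of low replication.

1. Stay in the replicon, where you found the change, and confirm that the tag leaves replication unchanged.

2. Pick preferably two controls that are also about tenfold down. Domain II substitutions are good candidates. Linker neighbors are less decisive because they may share your mutant's mechanism.

3. Establish the match at the time you image. Relative replication is (mutant luciferase at imaging / mutant luciferase at four hours) divided by the same ratio for wild type. Blot to confirm comparable reductions in viral protein.

4. Prepare wild type, your mutant, its phosphomimetic, the matched controls and a polymerase-dead background sample together, 72 to 96 hours after electroporation. Co-stain for PI4P, NS3 or double-stranded RNA to see what else moves.

5. Select positive cells randomly. Record each focus's shortest distance to the nuclear outline, and count foci separately. Summarize by cell and compare independent experiments.

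6. Judge each measurement against the matched controls. If they resemble wild type while yours differs, reduced replication is an insufficient explanation. If they change too, specificity is unproven. PI4P counts can drop in controls with normal distribution, so give position more weight.

7. Check confluence, since cells with impaired replicons can grow faster. Electroporate SNAP-tagged mutant and CLIP-tagged wild type separately, with validated domain III tags, and seed them on one coverslip.

Use the CMV plasmid as a complement, checking either outcome against replicating cells. Some NS5A mutants cluster only from plasmids, and a normal plasmid image does not predict a normal replicon image. If expression systems disagree, run them side by side, each with wild type.

Findings across labs are mixed, so pilot this comparison in your cells first. Even a clean result will not prove that mislocalization causes the replication defect.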